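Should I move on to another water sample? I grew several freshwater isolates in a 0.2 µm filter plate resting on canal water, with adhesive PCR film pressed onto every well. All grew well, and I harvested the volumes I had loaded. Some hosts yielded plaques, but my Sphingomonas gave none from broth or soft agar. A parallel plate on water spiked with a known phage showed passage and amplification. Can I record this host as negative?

Yes. Negatives from these plates become suspect when wells sit under a loose lid, because they can lose liquid despite touching the sample. That depresses broth titres and can prevent any recovery from agar. Your wells were closed with film and kept their volume, so that explanation does not apply. The host grew, and your control shows that the setup works. Record "no phage recovered on this host under these conditions", which stops short of claiming that the canal contains none, and try your next sample.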